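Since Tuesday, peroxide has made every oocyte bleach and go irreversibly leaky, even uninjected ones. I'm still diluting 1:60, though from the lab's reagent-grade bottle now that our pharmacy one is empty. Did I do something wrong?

You are almost certainly using ten times more peroxide than before. Pharmacy peroxide is usually 3%, while reagent grade is usually 30%, so your 1:60 dilution has gone from 0.05% (about 15 mM) to 0.5% (about 160 mM). That would explain bleaching and leak even in uninjected oocytes, and it's an easy switch to miss.

Check the label. If it says 30%, dilute 1:600, or 83 µL in 50 mL of recording solution. For 35%, use 1:700. Make it fresh each day, and wear gloves and eye protection, since the concentrate burns.

Discard the working solutions made since Tuesday, flush the lines and chamber, and try two or three fresh uninjected oocytes for your usual exposure. Their color and holding current should stay steady. If they still leak, run buffer alone to check the batch and solutions, and compare with a new pharmacy bottle. Your old bottle may have lost strength, so you might need to go a little below the matched dose.

Exclude the recordings made at the high concentration, and write the final concentration into the protocol so the next bottle change doesn't catch anyone out.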